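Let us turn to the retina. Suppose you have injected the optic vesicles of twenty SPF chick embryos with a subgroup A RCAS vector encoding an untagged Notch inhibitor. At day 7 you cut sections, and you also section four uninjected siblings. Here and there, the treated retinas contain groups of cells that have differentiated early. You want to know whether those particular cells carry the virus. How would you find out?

Most people would stain for Gag and feel reassured if the four siblings were blank. But certified embryos commonly make Gag from their own proviruses, even in little columns that pass for clones, and siblings differ. If a third were positive, you would still draw four negatives about one time in five. So detect something that separates the two sources. Your vector's envelope is subgroup A, and the endogenous loci are E. Use anti-A antiserum or an A-specific gp85 in situ probe, check it on infected and uninjected retina, and score your cells by that signal.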